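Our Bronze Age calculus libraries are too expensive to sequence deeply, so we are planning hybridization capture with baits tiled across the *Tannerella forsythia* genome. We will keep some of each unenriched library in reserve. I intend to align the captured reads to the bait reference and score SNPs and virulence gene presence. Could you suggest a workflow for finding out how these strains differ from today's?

Baits tolerate mismatches, so enrichment does not establish species identity. Other Tannerella can be captured and will map to your reference. These include *Candidatus* Tannerella abscondita, whose assembled genomes lack prtH and forsylisin. Finding those genes absent could therefore mean you have a different species.

Shotgun sequence your best reserved libraries deeply enough to assemble, because capture favours sequence resembling the baits. Cluster the genomes with references across Tannerella at 95% average nucleotide identity, and verify that the clusters form clades.

Map every captured library twice, first to *T. forsythia* and then with *Ca.* T. abscondita and *T. serpentiformis*-group genomes added. Compare read placement and mismatches, discounting damage.

Where many reads shift and match better, map against all species clusters, including oral metagenome-assembled genomes. Treat the result as provisional, because the accuracy of this remedy has yet to be shown. Flag mixtures, and check missing genes against unenriched reads and GC content, since AT-rich ancient DNA drops out.

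Proceed with one reference where nearly everything stays and mismatches are few. Otherwise, analyse each species separately.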